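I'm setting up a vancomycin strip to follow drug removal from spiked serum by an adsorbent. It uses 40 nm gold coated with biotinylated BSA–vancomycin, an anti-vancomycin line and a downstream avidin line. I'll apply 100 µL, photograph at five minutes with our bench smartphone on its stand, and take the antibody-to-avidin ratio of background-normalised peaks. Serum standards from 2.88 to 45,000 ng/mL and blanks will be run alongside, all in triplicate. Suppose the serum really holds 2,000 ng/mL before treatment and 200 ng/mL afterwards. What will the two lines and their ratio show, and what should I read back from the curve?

The key detail is that this is a competitive strip read as a ratio. Free vancomycin occupies the antibody, so less gold stops there and more travels on to be caught by avidin through its biotin.

A different camera, angle or light could shift that ratio, but you are using one phone on a stand, with standards photographed alongside at the same five minutes. Both lines appear in the same image, so background normalisation and the ratio largely cancel brightness changes, and the calibration absorbs the camera's response. Imaging should not obscure a tenfold change.

At 2,000 ng/mL, expect a fainter antibody line, a stronger avidin line and a lower ratio. At 200 ng/mL, the antibody line will darken, the avidin line will weaken and the ratio will rise towards the blank's, though not necessarily tenfold.

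Fit the ratio against log concentration with a four-parameter logistic curve. Both samples lie well inside your standards, so you should read back about 2,000 and 200 ng/mL, within replicate scatter, indicating roughly 90% removal.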